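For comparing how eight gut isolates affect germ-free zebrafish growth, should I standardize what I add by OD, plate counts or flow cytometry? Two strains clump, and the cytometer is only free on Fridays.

Use OD on the day, calibrated to plate counts for each strain, since equal ODs can contain quite different live numbers. Keep growth phase and washing consistent, and plate every inoculum to record the actual dose. A common target is 10^5 to 10^6 CFU/mL of fish water.

- Clumping distorts all three methods. Pipette and vortex those two strains consistently, check them under a microscope, and try younger cultures. If clumps persist, standardize by total protein or pellet mass.
- Use a Friday for an optional live/dead cross-check, but don't schedule fish around it.

Plate a few homogenized guts at the end too, because colonization may matter more than starting dose. A pilot with tenfold higher and lower doses will show how much precision you need.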